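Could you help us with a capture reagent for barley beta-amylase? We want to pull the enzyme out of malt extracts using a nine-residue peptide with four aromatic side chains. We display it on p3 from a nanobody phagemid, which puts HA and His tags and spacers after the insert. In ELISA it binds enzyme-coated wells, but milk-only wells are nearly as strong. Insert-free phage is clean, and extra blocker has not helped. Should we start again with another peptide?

Keep this peptide until you have tested it on a minimal spacer. An aromatic peptide and a long tagged linker can together produce background that the peptide would not show otherwise. Insert-free phage cannot expose that, and extra blocker left the fusion unchanged. The first three steps matter most.

1. Delete the tags and any intervening amber codon by inverse PCR, so that the construct reads signal peptide, your peptide, three alanines, p3. Detect with an anti-phage antibody. Do not substitute a flexible linker, and add length only if enzyme binding is lost.
2. Prepare the original and shortened phage, plus insert-free phage from each vector. Match their virion concentrations and apply serial dilutions to enzyme-coated and milk-only wells.
3. Compare the curves. If milk binding subsides while enzyme binding survives, continue with this peptide in the shortened vector. If milk wells stay bright, examine binding to polystyrene and individual milk components. A short spacer cannot cure an inherently sticky peptide.
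4. Should you need a better binder, retain the essential residues and diversify those that tolerate change. Use one fixed first residue, such as glycine if acceptable, so that signal cleavage varies less between clones.
5. Pan that library in two independent single rounds, which gives fast growers little advantage. Deep-sequence the input and both eluates, and rank complete peptides by enrichment, calculated as eluate frequency divided by input frequency. Verify reproducible hits by ELISA, as enrichment does not guarantee binding.
6. Couple synthetic hits and your present peptide to the intended capture support, and check selectivity with malt extract. Their order on phage may not hold there.

Treat three alanines as a starting point. The support comes from a single peptide and vector with milk blocking, the mechanism is unsettled, and intermediate or glycine-serine spacers were not compared. Step 2 will show whether it works for you.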